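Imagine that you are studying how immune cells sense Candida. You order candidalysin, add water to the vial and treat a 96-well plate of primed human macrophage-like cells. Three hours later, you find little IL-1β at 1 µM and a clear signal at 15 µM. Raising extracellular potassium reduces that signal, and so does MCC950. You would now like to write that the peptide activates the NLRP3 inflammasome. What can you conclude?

A hydrophobic peptide can sit in water as countless tiny solid pieces, and macrophages eat solids. That meal alone can activate NLRP3. Your inhibitors may therefore be reporting on the pieces, while your dose curve makes the molecule seem roughly tenfold weaker than it is.

So go back to dry powder and bring it to 1 mM in pure DMSO. The order matters, because a splash of DMSO after water won't undo the problem. Titrate from 0.1 to 10 µM, paying most attention to 1 µM and under, and give every well the same 1% solvent.

Now look at your dilutions at 200×. You want no microparticles. You can also spin 100 µL of stock at 100 × g for five minutes, lift off 80 µL, and top the remainder back up to 100 µL with the same solvent. Assay equal volumes beside unspun stock. Activity that sinks is travelling with particles.

Only then repeat MCC950. If it blocks just the particulate material, suspect an artefact. Do make that comparison, because the evidence is narrow and labs differ. And remember that peptide secreted by a living fungus may still engage NLRP3.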